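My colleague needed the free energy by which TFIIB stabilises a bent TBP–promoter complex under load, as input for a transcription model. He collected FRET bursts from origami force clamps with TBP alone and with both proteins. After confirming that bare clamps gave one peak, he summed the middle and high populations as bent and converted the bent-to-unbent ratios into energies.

These energies are premature. Middle-FRET background can require protein and origami together, escaping his control and inflating rare bending most. He should repeat both protein conditions on the identical labelled duplex without origami.

If the middle population disappears there, yet persists on clamps across promoters, proteins and forces, including zero, he should fit it as background. Its Gaussian area should be fixed from normalised histograms with clearly separated peaks. Each energy then follows from ΔG = −RT ln(A_bent/A_unbent). If it appears on the duplex or tracks force or TFIIB, it needs investigation instead.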